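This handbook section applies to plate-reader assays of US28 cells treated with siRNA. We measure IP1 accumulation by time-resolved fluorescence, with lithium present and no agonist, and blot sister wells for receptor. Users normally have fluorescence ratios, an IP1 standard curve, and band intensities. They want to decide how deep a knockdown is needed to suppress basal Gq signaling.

1. Plan on 90% knockdown leaving about half the IP1 signal. Small amounts of US28 appear to nearly saturate the pathway, so proportional scaling greatly overstates suppression. This estimate is borrowed from limited radiolabel work and needs checking here.
2. Titrate siRNA widely, because signaling may barely move until most receptor is gone.
3. Quantify the remaining protein fraction, R, using lysate dilutions and multiple exposures, because faint bands can represent substantial activity.
4. Convert ratios to IP1 concentrations and correct for cell number, because fluorescence is nonlinear and transfection can cost cells.
5. Compute S = (knockdown − background)/(control − background). Use receptor-negative cells for background, since even undetectable US28 can signal.
6. Fit S = R(1 + K)/(R + K), starting with K, the expression giving half the plateau, near 0.1. Verify the lowest points, because they determine your knockdown target.
7. Include a coupling-defective control to establish specificity and a lithium time course to reveal substrate depletion.
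8. Use a knockout for complete silencing, because siRNA leaves some receptor behind.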